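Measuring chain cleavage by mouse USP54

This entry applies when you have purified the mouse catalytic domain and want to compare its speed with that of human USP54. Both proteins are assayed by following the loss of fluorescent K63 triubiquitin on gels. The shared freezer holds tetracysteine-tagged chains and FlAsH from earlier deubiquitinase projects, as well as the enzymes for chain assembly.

1. Leave the FlAsH in the freezer. It impairs USP54, and you cannot assume both species suffer equally, so a dye effect could pass for a species difference.
2. Assemble chains with a sole cysteine at the proximal C terminus and attach TAMRA–maleimide. This marks one defined end.
3. Quench and remove surplus dye so that it stays out of the assay.
4. For each species, compare labeled with unlabeled chains by Coomassie in otherwise identical reactions, because the replacement label also needs checking.
5. Fix enzyme concentrations last, using unlabeled chains, because raising them earlier can disguise inhibition.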